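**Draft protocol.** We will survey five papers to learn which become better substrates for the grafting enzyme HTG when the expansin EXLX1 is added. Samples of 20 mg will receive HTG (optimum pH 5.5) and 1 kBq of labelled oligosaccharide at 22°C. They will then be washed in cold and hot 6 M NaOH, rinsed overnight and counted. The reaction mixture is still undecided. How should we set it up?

**Comments.** Label merely sticking to paper would be most readers' concern, but your alkali washes deal with that.

The open choice matters more, because it determines how much help the enzyme will need. A component tested only in favourable surroundings can seem to do nothing. In adenine-requiring yeast, an introduced mitochondrial protease shows its activity only after adenine becomes scarce, although the reason is unknown.

Defaulting to HTG's optimum risks a similar false negative, with responsive papers listed as unresponsive. EXLX1's enhancement is insignificant at pH 5.5, possibly because HTG does its own loosening there. It peaks at 4.5 and is moderate at 6–6.8. Since this rests on limited work with unpurified proteins, establish the profile for yours.

1. Prepare succinate mixtures at pH 4.5, 5.5, 6.0 and 6.8, confirming the values in scaled-up mocks.
2. Run a pilot out to 24 hours, and choose an enzyme dose and time that are linear at all four.
3. Test every paper at every pH in triplicate, with 0.4 µg expansin or matched buffer in a total of 30 µL.
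4. Subtract inactivated-enzyme blanks and tabulate rate ratios and differences. Call a paper unresponsive only if it shows no gain across the range.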